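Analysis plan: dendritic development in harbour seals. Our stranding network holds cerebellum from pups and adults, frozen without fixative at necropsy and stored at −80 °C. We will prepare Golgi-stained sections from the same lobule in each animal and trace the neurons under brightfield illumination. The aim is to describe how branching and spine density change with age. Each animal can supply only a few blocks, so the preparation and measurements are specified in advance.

Unfixed brain digests itself after thawing, and warmth accelerates this, probably destroying many neurons before the stain reaches them. Customary room-temperature incubation could therefore leave us only about a quarter of the cells obtainable near 0 °C.

We will impregnate all blocks in an ice-water bath for 30 days. Barely thawed tissue will be cut to 3 mm and placed straight into prechilled Golgi-Cox solution (1% each of mercuric chloride, potassium dichromate and potassium chromate). Jars will stay sealed, dark and iced, with chilled replacement solution on days 1, 8, 15, 22 and 28. Three days in 30% sucrose will precede cryosectioning at 100 µm.

Outcomes will be somata per field, spines per 100 µm and Sholl intersections at matched depths, excluding vessels. Spines and branching will determine whether filling is complete, since soma counts plateau sooner. We accept somewhat shorter visible dendrites in return for more cells and spines.

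Support for this approach is limited and comes mainly from human cerebellum, so we will first stain adjacent pieces from one seal cold and warm.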